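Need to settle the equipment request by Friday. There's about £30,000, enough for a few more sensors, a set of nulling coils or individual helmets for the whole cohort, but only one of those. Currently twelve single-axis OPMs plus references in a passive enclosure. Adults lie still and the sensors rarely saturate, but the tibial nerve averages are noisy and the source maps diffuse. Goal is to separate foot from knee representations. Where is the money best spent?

I'd buy the individual helmets, assuming you currently use a cap or generic holder and have MRIs or can get them. Foot and knee representations lie only a centimetre or two apart, around the top and medial wall of the postcentral region, so errors in sensor position and orientation matter. Helmets fix that geometry, make it repeatable, and hold the sensors close to the scalp for more signal.

The same money would probably buy only three to five sensors, a modest gain on twelve. They become the better choice if your mount is already rigid, close to the scalp and coregistered to about 2 mm, especially if the field pattern runs off the array. Coils come last because your participants lie still and saturation is rare. They would win if you planned to allow movement, or found drifts of a nanotesla or more changing sensor gain.

Before Friday, simulate foot and knee dipoles 15 mm apart on one MRI and add your recorded baseline noise. Compare twelve sensors with errors of 1 to 2 mm against sixteen with your present placement errors and scalp gaps. That checks the choice and gives you a figure for the request. Get a quote that includes design time and any scans, and ask for spare slots around the vertex so you can cover both field extrema.

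Helmets alone won't cure the noisy averages. Aim for 1,000 to 2,000 stimuli per site at about 2 to 3 Hz, with tibial stimulation just above motor threshold, and keep the stimulator leads twisted and away from the head. Interleave the sites within a session so that coregistration error largely cancels in the comparison. Expect the knee response to be earlier and probably weaker.

On your existing data, also try first-order homogeneous field correction after reference regression, applying the same projection to the lead fields. It shrinks the response in a small array but may remove even more interference, so keep it if the peak improves relative to baseline noise and the source stays plausible.

Fit dipoles to the first cortical response, around 40 ms for the tibial nerve, and bootstrap the difference in position. Minimum norm maps will look diffuse even with excellent data.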